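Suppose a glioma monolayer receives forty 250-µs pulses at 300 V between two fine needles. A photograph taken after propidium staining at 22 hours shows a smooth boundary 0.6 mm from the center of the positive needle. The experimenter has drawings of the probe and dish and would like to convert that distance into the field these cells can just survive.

The boundary arises where the local field just reaches the lethal value. Field is proportional to voltage, so that value is V × e(r), with e(r) taken at cell height from a 1-V simulation of the actual setup.

Inserting 300 V and 0.6 mm, however, ignores two intervening events. During such long pulses, bubbles can accumulate on a fine cathode and reroute current, changing e unpredictably even at the anode. Afterward, dead cells can lift off and neighbors can replace them, reducing r. With e roughly proportional to 1/r, a boundary originally at 0.8 mm would now give an answer about a third too high.

Neither effect can be recovered from this photograph. Repeat with a 1.2-mm cathode and a 0.5-mm anode on 2.2-mm centers, simulate that arrangement, and stain at 2–4 hours. Take r from the anode center, at right angles to the line between the needles, and apply the formula.

Not every lab finds the same behavior, so inspect your cathode for gas, check when your lesions are largest after resealing, and see whether a second voltage reproduces the threshold.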